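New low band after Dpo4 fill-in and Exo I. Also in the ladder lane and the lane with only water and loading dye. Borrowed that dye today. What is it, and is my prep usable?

The band almost certainly comes from the borrowed loading dye, and your prep is probably fine. A lane containing only water and dye never saw Dpo4 or Exo I, so those reactions cannot explain it. The likeliest culprit is a little DNA in the dye tube, carried in on someone's tip. The other possibility is a component of the dye itself, since some tracking dyes show up in certain imaging channels and some loading buffers contain a fluorescent stain. Contaminated water is only a candidate if you also used it to dilute the ladder and samples.

One short gel will settle it. Run your prep and the ladder with fresh dye, the borrowed dye alone, and your water with fresh dye. If you have no other dye, glycerol at about 5% final will sink the samples, with the ladder in a neighbouring lane. If you post-stain, image the gel before staining too. A band that is already visible points to a fluorescent component, especially if it sits at a coloured dye front, while one that appears only after staining points to nucleic acid. Should the band follow the water instead, replace that stock and check whether it went into your reactions.

If the prep shows a single band of the right size with fresh dye, carry on with your usual cleanup and use it. This rerun is worth doing because the artefact could be hiding real leftover primer or primer dimer at the same position. If a low band remains only in your sample, digest an aliquot with Exo I after removing Dpo4. Primer will disappear, whereas a dimer will persist and needs bead size selection or gel purification.

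The dye can only have affected the prep if you added it to the whole tube or went back into the stock with a used tip. In that case, gel purify the product. Let the owner know too, since the band is probably on their gels as well.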